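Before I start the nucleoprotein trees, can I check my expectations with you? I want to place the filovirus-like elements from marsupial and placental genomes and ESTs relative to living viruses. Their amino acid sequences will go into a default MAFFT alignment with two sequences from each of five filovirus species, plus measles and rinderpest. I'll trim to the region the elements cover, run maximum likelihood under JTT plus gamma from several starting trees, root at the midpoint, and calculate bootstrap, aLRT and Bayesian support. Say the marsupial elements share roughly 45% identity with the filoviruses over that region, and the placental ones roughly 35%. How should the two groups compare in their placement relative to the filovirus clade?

Each element began as a viral nucleoprotein sequence, entered a host germline, and then accumulated mutations while its viral relatives evolved separately. Its present identity therefore reflects both the source virus and later decay. The placental elements could, in principle, be close relatives that simply decayed faster, which would lengthen their branches without moving their attachment point. Likelihood methods allow unequal branch lengths, however, and nothing given suggests that such decay accounts for the whole ten-point gap. Identity remains a reasonable, though imperfect, guide.

Translation and alignment come next. Uncorrected frameshifts can turn short stretches into noise, and ESTs may contribute only fragments. Measles and rinderpest are the sequences most likely to be misaligned, but MAFFT aligns closer sequences first, and 35 to 45% identity is generally enough to align the elements with filoviruses. Trimming leaves behind regions the elements lack, probably including most of the variable C-terminal region, and retains the informative core.

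At tree building, the long morbillivirus branch could attract the most divergent placental sequences. To reverse the comparison, it would have to override the residues shared across that core, and likelihood with gamma rates reduces this tendency. Weaker support at deep nodes is more plausible than a reversal. The same long branch should contain the midpoint, giving a sensible root. A quick realignment and run without the morbilliviruses would show whether they affect relationships among the remaining sequences.

The marsupial elements should therefore fall closer to the living filoviruses, most likely as their sister group or possibly among their deepest branches. The placental elements should lie farther out, on longer branches and perhaps in several lineages, with the morbilliviruses outside them all. Bootstrap values will probably be lower than Bayesian support, especially for short fragments. This placement describes relationships among the source viruses and does not by itself date the insertions.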